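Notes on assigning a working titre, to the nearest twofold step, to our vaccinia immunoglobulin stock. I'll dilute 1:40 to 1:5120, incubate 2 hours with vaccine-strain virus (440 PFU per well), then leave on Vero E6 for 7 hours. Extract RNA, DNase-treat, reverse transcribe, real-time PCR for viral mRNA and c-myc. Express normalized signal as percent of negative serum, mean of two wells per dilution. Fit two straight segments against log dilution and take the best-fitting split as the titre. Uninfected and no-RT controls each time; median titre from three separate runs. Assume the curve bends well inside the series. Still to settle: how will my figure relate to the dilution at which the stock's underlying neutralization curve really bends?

Virus that escapes antibody enters cells and produces mRNA, while neutralized virus contributes little. Seven hours allows abundant transcription but little secondary spread, and 440 PFU among tens of thousands of cells keeps the signal roughly proportional to surviving virus. Host shutoff could depress c-myc, but only a few percent of cells at most are infected, so the normalizer barely moves.

Viral DNA carried through extraction could mimic mRNA, but DNase removes it and the no-RT control checks this. Extraction and reverse transcription losses largely cancel against c-myc. Dividing by the negative serum then rescales the curve without moving its bend.

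Noise from using only two wells could move the fitted split. Sampling 440 PFU contributes roughly 5% variation per well, and RNA handling and PCR perhaps 20%, leaving about 15% in a duplicate mean. That may exchange neighbouring splits, but a two-step error would require noise rivalling the curve's rise across several dilutions. The median of three runs further suppresses a stray fit.

The figure should therefore track the underlying bend, usually landing on the nearest twofold step and occasionally on its neighbour. It is suitable as a working breakpoint titre, which need not equal the 50% neutralization titre.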